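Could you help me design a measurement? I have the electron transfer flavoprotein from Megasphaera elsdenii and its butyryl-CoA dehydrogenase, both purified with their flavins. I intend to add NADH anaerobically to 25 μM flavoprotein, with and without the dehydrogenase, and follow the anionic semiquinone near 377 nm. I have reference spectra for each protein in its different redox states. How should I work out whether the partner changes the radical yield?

First test whether your references describe the mixture. In the Acidaminococcus fermentans pair, the partner raises the radical yield while the 377 nm trace stays almost flat, probably in part because binding weakens the radical's absorbance. For your proteins, that is a risk to check.

Titrate the flavoprotein anaerobically with dithionite to its maximal semiquinone peak. Add the partner at working concentrations and compare the spectrum with the sum of the separate spectra at those concentrations. Repeat with oxidized flavoprotein, where a change would show that the effect is not specific to the radical. If only the semiquinone mixture changes, compare it with equally concentrated unmixed semiquinone by electron paramagnetic resonance (EPR). Fewer radicals means loss, while an equal count points to an optical effect.

If the spectra agree for all relevant redox states, fit as usual. If they differ, or your trace is unexpectedly flat, freeze replicate endpoints with and without the partner. Record EPR at 130 K with identical, nonsaturating settings, and take your yields from double integrals calibrated against dithionite-titrated standards.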